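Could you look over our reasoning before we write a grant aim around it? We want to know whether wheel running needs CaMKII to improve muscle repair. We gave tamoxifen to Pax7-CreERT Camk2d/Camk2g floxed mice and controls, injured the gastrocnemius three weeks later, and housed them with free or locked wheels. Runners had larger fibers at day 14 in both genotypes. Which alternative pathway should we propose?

Calling the running benefit independent of CaMKII would discard a pathway you may never have removed. The protein can survive in dormant satellite cells for at least three months after recombination, and the original fibers retain working genes. Both genotypes may therefore have begun repair with the kinase, and postponing the injury would not reliably change that.

Before choosing another pathway, repeat the work with a preparatory injury in all four groups. After tamoxifen, inject cardiotoxin and leave eight weeks, without running, for dividing cells to dilute the protein and rebuild the muscle. In mice set aside for the purpose, record fiber size and Pax7-positive cell numbers, and blot myoblasts from the repaired muscle against controls. Proceed only when CaMKII is depleted. Then injure that muscle again in the remaining animals, assign the wheels, and harvest at day 14.

Test the interaction between genotype and running, with the mouse as the unit. Deletion alone may shrink fibers by only a tenth or so, and interactions need more animals than simple comparisons. Since persistence is not firmly established, also blot fresh satellite cells three weeks after tamoxifen to see what your first experiment tested.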